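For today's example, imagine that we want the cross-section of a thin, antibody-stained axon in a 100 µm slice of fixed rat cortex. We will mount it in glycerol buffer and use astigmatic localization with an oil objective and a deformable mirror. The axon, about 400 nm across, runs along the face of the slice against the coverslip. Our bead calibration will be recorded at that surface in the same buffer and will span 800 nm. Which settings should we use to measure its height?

You might hear "brain slice" and "oil objective" and expect trouble. Recall when that trouble comes. If we focus tens of micrometres into glycerol-mounted brain tissue with fixed astigmatism, the spots lose their ellipticity, even with adaptive correction. We lose z information and cannot stitch neighbouring planes. For such a target, we keep the correction and increase the astigmatism with depth, using simulated point spread functions to hold the calibration curve constant.

Now ask where our axon is. It touches the coverslip, just where we calibrate, and it fits inside the calibrated range. The slice is thick, but nearly all of it lies beyond the target. Light travelling from this axon to the objective does not cross those tens of micrometres of tissue. Our imaging depth has not changed, so our curve applies.

We therefore keep the setting used for the beads. Fit each spot's x and y widths, take the difference, read z from the existing curve, and measure the axon's height from those positions.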